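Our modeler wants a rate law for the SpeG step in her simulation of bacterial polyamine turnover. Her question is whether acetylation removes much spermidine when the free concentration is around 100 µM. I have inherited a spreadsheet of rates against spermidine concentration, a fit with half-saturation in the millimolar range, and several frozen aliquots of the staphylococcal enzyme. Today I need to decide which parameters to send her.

Most people would paste the existing fit into the model and conclude that SpeG barely works at 100 µM. But a millimolar half-saturation makes me ask how the enzyme was handled. Polyamine also occupies a site between subunits and appears to prime SpeG. Enzyme diluted without it and added last can look around a thousand times less efficient, and her predicted flux would inherit that difference.

I will remeasure before sending anything. My storage stock will contain 4 mM spermidine, and my 40× working stock will contain 0.4 mM, contributing 10 µM to each reaction. I will pre-incubate at every test concentration, extending the wait until rates settle, then initiate with acetyl-CoA and keep consumption near 10%. I will fit v = Vmax·Sⁿ/(Kⁿ + Sⁿ), with S as spermidine concentration and K as half-saturation, leaving n free because spermidine can remain cooperative.

Other assay conditions may account for some of the gain, so I also need matched unprimed reactions. Nobody knows which state predominates in cells. She should simulate both and see whether her conclusion survives.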